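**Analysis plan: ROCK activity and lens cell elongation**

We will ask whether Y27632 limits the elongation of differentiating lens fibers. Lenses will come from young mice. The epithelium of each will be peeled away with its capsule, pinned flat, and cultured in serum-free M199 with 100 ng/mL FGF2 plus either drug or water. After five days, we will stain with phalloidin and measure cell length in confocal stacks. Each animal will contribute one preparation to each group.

The meaning of a fiber-shape measurement depends on the FGF2 dose suiting the tissue being cultured. In intact young mouse lenses, a day without serum or FGF2 costs equatorial fibers their hexagonal bases and produces extra protrusions. Those experiments start at 1 ng/mL and compare controls with fresh lenses, because even 5–25 ng/mL packs the tips more tightly.

Our preparations are epithelial explants. Their cells must first be induced to become fibers, which takes a high dose. Dropping to 1 ng/mL would remove the differentiation we intend to measure. We will therefore use the customary 100 ng/mL in both groups.

An observer unaware of treatment will measure cell lengths in the central region of each explant. We will average these within each explant, subtract the control mean from the treated mean for each animal, and report the average difference with its 95% confidence interval. If that interval lies wholly below zero, we will conclude that Y27632 limits elongation during FGF2-induced differentiation.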